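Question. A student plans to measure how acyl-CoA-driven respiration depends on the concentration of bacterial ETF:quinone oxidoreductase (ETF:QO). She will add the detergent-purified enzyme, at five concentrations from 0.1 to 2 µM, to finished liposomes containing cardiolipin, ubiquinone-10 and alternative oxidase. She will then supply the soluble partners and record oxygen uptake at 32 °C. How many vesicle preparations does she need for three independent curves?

Model answer. Electron flow is being used to judge an assembled system, which misleads if success also depends on a later, unmeasured step. Pancreatic progenitors, similarly, can display the right markers and still yield few insulin-making cells. In ATP-producing vesicles, ETF:QO added afterwards at 0.5 µM or above keeps electrons moving but impairs synthesis, probably by dissipating the proton gradient. There it must be incorporated before detergent removal, which would mean a separate preparation for every concentration.

Alternative oxidase, however, pumps no protons. This chain neither builds nor uses a gradient, and oxygen reduction is its final function, so direct addition is suitable.

Three preparations suffice. She should divide each among the five concentrations, add ETF:QO straight to the assay, and fit one curve per preparation, reporting the variation among the three.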